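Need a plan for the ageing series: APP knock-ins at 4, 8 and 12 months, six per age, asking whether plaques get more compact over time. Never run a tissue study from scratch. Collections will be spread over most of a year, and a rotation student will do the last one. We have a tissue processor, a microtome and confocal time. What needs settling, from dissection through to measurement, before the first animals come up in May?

Settle your fixative and definition of compactness first, then keep handling identical so that batch can't masquerade as age. In paraffin sections of knock-in brain, PFA followed by formic acid can make plaques look artificially diffuse, whereas Bouin's fluid keeps them solid. I'd measure thioflavin S core area divided by Aβ antibody area. Check the line too, since these ages suit NL-G-F but NL-F has few plaques before about a year. Balance sexes and, if possible, stagger births so that collections include mixed ages.

Perfuse with cold PBS, freeze one hemisphere, and immediately fix the other in 20 volumes of Bouin's for 24 hours at room temperature. Buy it ready-made, as dry picric acid is explosive. Davidson's is an alternative for NL-G-F. Embed promptly on one processor programme and store as blocks. Write a one-page protocol, log actual fixation times, and have the student do a supervised collection beforehand.

Pilot both stains before May. The size of the fixative effect is uncertain, so compare Bouin's and 4% PFA hemispheres from a few spare mice. Use 98% formic acid for four minutes before an N-terminal Aβ antibody, as citrate is a poor substitute. The acid destroys thioflavin binding, so stain cores on adjacent untreated sections and compare regional totals.

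Once everything is collected, cut at 6 to 8 µm and stain five matched levels per mouse, about 150 µm apart, with all ages in every batch. Image systematically sampled cortical fields at fixed confocal settings, checking that the brightest cores don't saturate.

Analyse blind, aiming for at least 50 plaques per animal, with the mouse as your replicate. Where you can match plaques across sections, compare within size classes as well, because new small plaques can hide compaction of older ones.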